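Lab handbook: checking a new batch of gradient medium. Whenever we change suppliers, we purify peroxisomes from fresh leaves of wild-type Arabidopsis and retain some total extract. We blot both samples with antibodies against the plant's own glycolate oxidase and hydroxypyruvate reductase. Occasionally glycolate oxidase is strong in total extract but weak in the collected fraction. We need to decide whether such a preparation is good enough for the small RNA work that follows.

A weak organelle band can mislead when the protein is an HA-tagged fusion sent to peroxisomes, because it may deliver cargo without persisting there. These plants are wild type, and both proteins are untagged resident enzymes. Judge the preparation by ordinary enrichment.

1. Load equal amounts of protein from total extract and the peroxisome fraction. Equal loads allow a direct comparison of how concentrated each enzyme is.
2. Check transfer with a total protein stain and use unsaturated exposures. Uneven transfer or saturation would distort the comparison.
3. Expect both enzymes to be stronger in the peroxisome lane. They normally accumulate in this organelle, so successful purification concentrates them.
4. If both are weak, treat the preparation as poor and blot the other gradient fractions. The organelles may have broken or banded at another position.
5. If only one is weak, repeat its blot beside a previously good preparation. This separates a detection fault from a sample fault.
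6. Approve the medium once enrichment is reproducible. Loading extra material to obtain a convincing band would only conceal poor purification.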